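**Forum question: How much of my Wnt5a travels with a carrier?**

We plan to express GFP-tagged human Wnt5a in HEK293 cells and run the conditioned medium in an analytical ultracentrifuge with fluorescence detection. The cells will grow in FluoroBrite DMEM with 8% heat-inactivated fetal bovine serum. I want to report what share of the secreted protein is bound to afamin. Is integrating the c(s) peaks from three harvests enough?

**Best answer:** Three harvests made with the same serum could all share one bias. Serum preheated at 56 °C supplies too little functional afamin to keep GFP-tagged Wnt3a in its carrier complex at the usual level. Whether Wnt5a behaves likewise is unknown, but it is also lipidated, so test your serum treatment first.

Get an unheated lot, heat half by your usual protocol, and condition media in parallel. Include nonexpressing cells, since background near 4.2 S can pass for monomer. Run the media at 42,000 rpm and 20 °C, without detergent or concentration. Fit c(s), correct to s20,w using measured viscosity and density, and express each peak area as a fraction of the total. Look for a candidate complex around 7 S, and confirm its identity by depleting afamin.

If that fraction holds after heating, keep your protocol. If it falls, try unheated serum first, or titrate purified human afamin into the cultures. If you cannot run the comparison, make your three harvests with unheated serum and report that condition alongside the bound fraction.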